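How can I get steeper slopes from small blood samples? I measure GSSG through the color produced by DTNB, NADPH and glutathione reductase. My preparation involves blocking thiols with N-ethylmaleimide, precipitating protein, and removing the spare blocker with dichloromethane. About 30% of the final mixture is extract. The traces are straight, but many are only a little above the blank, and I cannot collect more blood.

Most people would first add more extract, but that also adds more of whatever is slowing the enzyme. At your loading, dichloromethane treatment takes away about half the rate. The likely reason is that solvent dissolved in the aqueous phase inhibits the reductase. Chloroform is somewhat worse, and ethyl acetate is far worse.

Switch to 1-octanol, whose solubility in water is very low. Shake 150 µL of acid supernatant with 750 µL for two minutes, spin at 10,000 × g for 30 seconds, and remove the octanol, which will be on top. Do this three times altogether, then neutralize and assay directly. You should retain around 95% of the uninhibited rate, with less than 1% of the N-ethylmaleimide left.

Take your standards through the whole preparation, since precipitating acids also inhibit after neutralization. Matching standards fixes bias, but only the solvent change addresses this loss of signal. Evaporating the dichloromethane might help too, although that is unproven, so compare an evaporated standard with GSSG in plain buffer before trusting it.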